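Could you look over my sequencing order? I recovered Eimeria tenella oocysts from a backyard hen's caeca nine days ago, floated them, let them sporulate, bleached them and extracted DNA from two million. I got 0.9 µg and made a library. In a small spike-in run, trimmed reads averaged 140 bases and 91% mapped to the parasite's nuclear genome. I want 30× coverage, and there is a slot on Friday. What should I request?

A hasty depth estimate would count every read as parasite, which can be badly wrong for recently harvested oocysts. Their extracts can be dominated by what is probably leftover host and bacterial DNA, and in that case about five weeks in dichromate at room temperature before extraction can help greatly.

Your spike-in rules that problem out. With 91% of reads from this very library mapping to the nuclear genome, there is hardly any foreign DNA to lose. Your yield agrees, since two million sporulated oocysts should hold about 1 µg. Take Friday's slot and use the library you have.

The number of reads required is target depth × genome size ÷ (trimmed length × nuclear fraction). For you, that is 30 × 53,000,000 ÷ (140 × 0.91), or about 12.5 million. Request around 15 million to allow for duplicates and filtering, counting each mate as one read if the run is paired. When the data arrive, confirm the mapped fraction and depth, and classify the unmapped reads as usual.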